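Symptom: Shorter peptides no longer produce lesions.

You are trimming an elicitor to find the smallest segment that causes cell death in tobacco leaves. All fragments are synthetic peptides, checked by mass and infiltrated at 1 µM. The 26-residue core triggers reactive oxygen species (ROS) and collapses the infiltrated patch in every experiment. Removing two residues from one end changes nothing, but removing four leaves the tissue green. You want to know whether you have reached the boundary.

Likely cause: The deletion has removed something needed for activity at this dose.

Green tissue can mislead when a whole protein kills but its synthetic core triggers only ROS. The free peptide format may then be responsible, and death should be mapped with purified carrier fusions. Here, however, the synthetic core kills reliably, as does its first truncation. Free peptides evidently work for this elicitor, so continue with them.

Action: Order the peptide lacking three residues to locate the boundary exactly. Trim the opposite end in the same way, then test a peptide combining both trims, since deletions tolerated separately may not be tolerated together. Keep the molarity constant, and include the 26-residue core and a solvent control on each leaf. Score from the second to the fifth day, and run three independent experiments.

Report the shortest consistently lethal sequence as the minimum for cell death as a free peptide at 1 µM. If you also need the ROS minimum, measure it separately, because the boundaries can differ.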